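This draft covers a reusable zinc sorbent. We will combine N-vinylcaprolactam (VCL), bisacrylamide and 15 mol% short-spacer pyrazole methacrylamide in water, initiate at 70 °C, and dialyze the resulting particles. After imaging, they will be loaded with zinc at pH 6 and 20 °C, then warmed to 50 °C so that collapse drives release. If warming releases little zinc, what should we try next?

The protocol starts two monomers together and counts on the less reactive one being added to whatever the more reactive one makes. That can fail when the first polymer separates from solution as a material that the second monomer doesn't readily join. The product then keeps one function and lacks the other.

Here pyrazole supplies binding and VCL supplies collapse. Good uptake with poor release would suggest that the ligand grips too tightly, and send you off screening buffers. Yet this batch recipe can produce well-formed spheres of nearly pure comonomer that cannot collapse. VCL is probably excluded because the closely attached pyrazoles make the chains too hydrophobic. I would proceed as follows.

1. Size the zinc-free particles at 20 and 50 °C, expecting little or no change from this recipe.
2. Record proton NMR of weighed, dried particles in deuterated chloroform with benzyl benzoate as standard, using an unobstructed pyrazole peak above 6 ppm. Unchanged size with no poly(VCL) signals points to exclusion.
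3. If VCL is missing, substitute a long-spacer pyrazole methacrylate at 5–15 mol%.
4. If the ligand cannot change, use less, or introduce it about three minutes after initiation. Some enrichment will persist, so set the delay by measured composition.
5. Image the new particles, confirm that they collapse reversibly, and then repeat the release test.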